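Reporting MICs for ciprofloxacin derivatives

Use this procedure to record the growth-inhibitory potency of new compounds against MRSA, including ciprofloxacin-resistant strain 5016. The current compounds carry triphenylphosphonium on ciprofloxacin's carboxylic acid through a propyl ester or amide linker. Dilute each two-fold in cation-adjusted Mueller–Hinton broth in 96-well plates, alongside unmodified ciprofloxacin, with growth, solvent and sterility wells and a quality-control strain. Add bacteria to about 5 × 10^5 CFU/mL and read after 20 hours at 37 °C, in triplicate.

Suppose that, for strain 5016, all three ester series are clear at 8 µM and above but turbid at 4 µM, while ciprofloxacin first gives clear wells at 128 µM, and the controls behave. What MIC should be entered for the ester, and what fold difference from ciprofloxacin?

Broth microdilution defines the MIC as the lowest tested concentration of a compound that prevents visible growth, whatever the mechanism. Lipophilic triphenylphosphonium groups can disturb bacterial membranes, and that could contribute here. However, the tag is part of the molecule being tested, so any such activity properly counts towards its MIC. A tag-and-linker control would matter for a claim that the ester delivers ciprofloxacin more effectively or acts on its usual targets, but it could not alter the value being recorded.

All three ester series are turbid at 4 µM and clear from 8 µM upwards, and the controls are satisfactory. Both compounds are expressed in molar units, so their different molecular weights need no correction, and the ratio is 128 ÷ 8 = 16.

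For strain 5016, enter **an ester MIC of 8 µM, 16-fold lower than ciprofloxacin's 128 µM**. This is a difference of four doubling dilutions, well beyond the method's usual variation of one dilution.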